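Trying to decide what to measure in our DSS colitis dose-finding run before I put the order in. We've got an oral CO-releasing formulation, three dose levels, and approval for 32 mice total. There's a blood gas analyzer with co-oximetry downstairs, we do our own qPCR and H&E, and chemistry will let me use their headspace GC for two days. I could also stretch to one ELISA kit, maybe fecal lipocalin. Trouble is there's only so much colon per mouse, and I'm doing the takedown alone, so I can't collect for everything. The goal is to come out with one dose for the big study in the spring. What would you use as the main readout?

I'd use a blinded H&E score of the distal colon as the main readout, with carboxyhemoglobin (COHb) as the safety limit. You want the dose that protects the colon, and histology measures that directly. I'd skip the GC, since tissue CO uses up colon, needs fast handling, and can't tell you how much is enough. Tissue also contains its own CO, so a protective dose might not show above that background.

Run four DSS groups of seven (vehicle and three doses), plus four healthy controls. Use CO-depleted formulation as the vehicle, and spread treatments across cages. For C57BL/6 mice, 2 to 3% DSS for five days with takedown on day 7 or 8 is typical, but go with what has worked for your lot.

I'd collect the following:

- Record weight, stool consistency and bleeding daily, and track water intake, since drinking less DSS can look like protection.
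- Take blood for COHb near the expected peak on an early and a late dosing day. Check the analyzer's minimum volume and that it reads mouse blood sensibly. If it needs more than a survival bleed allows, use timed terminal blood.
- Freeze feces at baseline and the day before takedown. Lipocalin is worth buying because it costs no colon and is your best fallback if histology is ambiguous.
- At takedown, photograph the colon beside a ruler, flush it, and fix it as a Swiss roll. If you want qPCR, first freeze 5 mm from the same site in every mouse. DSS inhibits the reaction, so clean the RNA with lithium chloride.

Working alone, start two balanced cohorts a day apart, and stagger the final doses so that sampling times match.

Write down your rule beforehand: take the lowest dose giving close to the best histological protection, with colon length agreeing and peak COHb under your ceiling, commonly around 10 to 15%. Seven per group will rarely separate neighboring doses statistically, so judge the trend across all three.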